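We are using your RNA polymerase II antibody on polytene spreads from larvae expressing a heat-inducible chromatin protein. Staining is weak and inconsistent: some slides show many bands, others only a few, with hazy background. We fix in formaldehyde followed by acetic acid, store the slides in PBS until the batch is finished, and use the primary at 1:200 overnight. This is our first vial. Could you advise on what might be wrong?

The likeliest cause of the changing band number is the heat induction. Heat shock removes Pol II from most sites and concentrates it at a few puffs, notably 87A and 87C, so differences in recovery time give very different patterns. The weak signal and haze point more toward slide preparation. We suggest the following:

1. Stain unheated and freshly shocked larvae together, including some without the transgene. Expect many bands and a few bright puffs, respectively. For a broad pattern after induction, try a fixed recovery of one to two hours. If you shock at 37 °C and the pattern still varies, try 30 minutes at 35 °C, after which gland transcription resumes sooner and probably more evenly. Check that this still induces enough of your protein.
2. Time fixation identically for each pair of glands, starting with about one minute in formaldehyde and two to three in the acid solution. Keep only flat spreads with crisp bands under phase contrast.
3. Hold slides in cold PBS for no more than a few hours, stain the same day and never let them dry.
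4. Block for an hour in 3 to 5% BSA, avoiding milk for phosphospecific antibodies. Compare 1:50, 1:100, 1:200 and 1:500 overnight at 4 °C, with a secondary-only control.

If fresh, unheated spreads remain weak, check that your secondary matches the primary's species and isotype, and include an established antibody as a control. Should only ours fail, please send us the lot number and images so that we can investigate the vial.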